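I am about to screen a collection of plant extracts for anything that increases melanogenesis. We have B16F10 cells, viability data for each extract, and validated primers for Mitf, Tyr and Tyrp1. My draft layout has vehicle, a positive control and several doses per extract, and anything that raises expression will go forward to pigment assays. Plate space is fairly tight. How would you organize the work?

I would make one major change, which is to screen in the presence of a barely subthreshold dose of αMSH. Without keratinocytes, your cells lack their normal prompting. Your layout would find direct inducers but could discard extracts that boost that prompting, even with flawless controls.

1. Spend the first plate on 0.02 to 20 nM αMSH. Keep the highest dose with no effect on your genes, tyrosinase or melanin. It may be about 0.2 nM.
2. Add that dose together with each extract in phenol red-free medium. Reserve solvent-matched wells for vehicle, the low dose alone and 20 nM αMSH.
3. At 72 hours, calculate 2^(−ΔΔCt) relative to the low dose alone, checking that this control still matches vehicle.
4. Repeat hits with and without hormone to separate potentiators from direct inducers, then confirm enzyme activity and pigment with hormone present.

Keratinocyte co-culture makes a useful second model, but it may miss weaker effects. There is too little evidence to predict how many extra hits you will gain, though step 4 will tell you for your collection.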